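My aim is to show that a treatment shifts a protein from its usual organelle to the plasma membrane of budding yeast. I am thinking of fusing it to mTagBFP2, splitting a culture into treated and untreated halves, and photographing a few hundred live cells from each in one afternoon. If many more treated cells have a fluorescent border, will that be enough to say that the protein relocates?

I should build a matched GFP fusion and let the claim rest on that, repeated over several days. Many mTagBFP2 organelle fusions can show a surface ring in live budding yeast that comes and goes between experiments. One afternoon could therefore give me a convincing difference from a treatment that does nothing, however many cells I count. The tag is the probable source, though blue background remains possible.

So I'll change only the fluorescent protein, leaving promoter, linker, terminus and copy number alone. Both strains will go under the microscope together, treated and untreated, and I'll keep a separate ring fraction for each day. A single ring-free day won't clear the blue construct.

I also need the untagged parent ready, because I have to image it in a session when the ring is actually showing. It gets the same treatment, medium, mount and blue settings.

If the parent has the same ring, I'll treat it as background. If only the blue fusion has it, I'll record a probable tag artifact. I'll write "relocates" only if treated GFP cells repeatedly show more surface signal than untreated ones.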